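This method is for replacing bath chloride while following synaptic vesicle reacidification with pHluorin. In glutamatergic boutons of cultured hippocampal neurons, swapping NaCl for sodium gluconate in the usual 25 mM HEPES leaves fluorescence above baseline after stimulation, falsely suggesting that full acidification requires normal chloride. Even in 20 mM HEPES, vesicles stall near pH 6.3 instead of reaching 5.6. They reacidify fully with gluconate in 5 mM HEPES, or with methanesulfonate in 25 mM. Acidification remains slower than normal with either substitute.

In gluconate, the amount of HEPES present during endocytosis limits how far vesicles acidify. Normal chloride allows full recovery in 25 mM HEPES, so matching HEPES between solutions is not a sufficient control. Chloride efflux probably supports the glutamate loading that keeps proton pumping going. Gluconate may differ from methanesulfonate by adding its own buffering, or instead in its permeability or its effect on the glutamate transporter.

Replace all 119 mM NaCl with the substitute's sodium salt, leaving 10.5 mM chloride at pH 7.3. Compare chloride and gluconate in both 5 and 25 mM HEPES, and include methanesulfonate in 25 mM. Avoid iodide, which leaves reacidification unchanged. If a plateau persists throughout, check vesicle retrieval and free calcium before claiming a chloride requirement.

One way to measure the plateau is to switch solutions shortly before recording, analyse glutamatergic boutons separately, normalise traces to the end of stimulation and fit their final level. One way to separate acidification from endocytosis is to rapidly apply pH 5.25 saline, with 45 mM MES buffer replacing HEPES, just after stimulation. Fit the decay of the protected fluorescence, using an unstimulated quench as a control. Expect a time constant near 5 seconds in normal chloride.

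This behaviour holds in mouse cultures at room temperature. In slices, in isolated vesicles, at body temperature or with other buffers or impermeant anions, include a low-buffer condition and a second substitute anyway, since both are cheap. Ordinary 25 mM HEPES is suitable for measuring final pH in normal chloride or methanesulfonate, and GABAergic boutons in these cultures reacidify normally despite substitution.

By default, run both gluconate in 5 mM HEPES and methanesulfonate in 25 mM against HEPES-matched chloride controls, and attribute to chloride only what persists in both.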